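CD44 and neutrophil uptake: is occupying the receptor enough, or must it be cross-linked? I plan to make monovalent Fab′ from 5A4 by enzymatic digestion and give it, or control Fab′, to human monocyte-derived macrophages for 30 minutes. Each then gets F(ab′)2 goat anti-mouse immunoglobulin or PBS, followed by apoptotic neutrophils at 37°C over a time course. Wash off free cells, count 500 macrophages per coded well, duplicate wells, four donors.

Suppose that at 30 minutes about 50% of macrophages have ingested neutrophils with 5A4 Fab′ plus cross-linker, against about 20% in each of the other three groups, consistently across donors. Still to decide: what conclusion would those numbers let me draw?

I first wonder whether digestion could have ruined the binding site, making Fab′ alone inactive for a trivial reason. But the same preparation raises uptake from 20% to 50% when cross-linked, while control Fab′ with cross-linker does nothing. Dead fragments would not do that. Monovalent fragments do dissociate more readily, but enough must remain bound for the secondary to act, so if occupancy sufficed I would expect at least some rise without it.

Could residual intact antibody or Fc receptor engagement explain the increase? The cross-linker has no Fc, and an important amount of bivalent 5A4 should have raised uptake in the PBS group. That group sits at baseline, so this seems unlikely.

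Neutrophils also carry CD44, so free Fab′ and secondary could tether them to macrophages. That would require substantial carry-over and would have to produce ingestion, since that is what I am scoring. The ordinary rinses after each antibody incubation should leave little reagent to coat them, so I would make those explicit in the protocol.

With those numbers, I would conclude that monovalent binding of CD44 at the 5A4 epitope is not enough, and that cross-linking it increases the proportion of macrophages ingesting apoptotic neutrophils about 2.5-fold at 30 minutes. This concerns the antibody-induced enhancement, and does not show that baseline uptake requires CD44 or that CD44 itself recognises the dying cell. The time course will tell me whether uptake is simply faster or also reaches a higher plateau.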